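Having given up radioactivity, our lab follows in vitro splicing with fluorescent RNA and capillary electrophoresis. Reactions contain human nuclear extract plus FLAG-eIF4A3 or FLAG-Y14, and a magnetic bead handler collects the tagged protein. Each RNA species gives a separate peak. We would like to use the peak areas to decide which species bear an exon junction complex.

A peak counts captured molecules regardless of how they were held. Its area combines background, RNA enclosed by eIF4A3–MAGOH–Y14, and RNA in spliceosomes that have only recruited eIF4A3. The detector cannot separate these, so the washes must.

The closed complex tolerates 1% Empigen BB with no crosslink, while the looser association does not. Even Y14, attached by way of eIF4A3, should therefore keep its mRNA peak.

Splice for about two hours with the bait present, then distribute each reaction between two wells. Use mild immunoprecipitation buffer in both, supplementing one with 1% Empigen from binding through the last wash. Treat with proteinase K, purify the RNA and analyse it with an input aliquot, correcting injections against an internal standard.

Total input equals the aliquot's area divided by its fraction, f. Hence:

Recovery = f × (bait area − tag-only area)/input area.

Assign deposition where both baits give Empigen-resistant recovery. A stalled substrate with a 15-nucleotide first exon should lose its eIF4A3 peak. Existing evidence is qualitative, so determine your own losses from the paired wells.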